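A formulation chemist naturally assumes that a precipitate is amorphous if one of its Raman bands matches the melted drug. But an unfamiliar crystal form can have a band in the same place, and it takes the whole spectrum and a test of crystalline order to expose it.

A microbiologist likewise trusts a bacteriophage stock that gives one density band and uniform micrographs. Two phages of similar density and shape can pass both tests, while sequencing reveals two genomes. Both workers have measured something that the alternatives share.

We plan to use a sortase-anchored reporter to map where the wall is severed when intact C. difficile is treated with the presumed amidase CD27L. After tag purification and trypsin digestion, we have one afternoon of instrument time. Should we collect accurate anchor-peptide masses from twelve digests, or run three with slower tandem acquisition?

The first option asks a total mass to locate a cut, although different cuts can leave equal totals.

| Case | Shared property | Assumed | Overlooked |
|---|---|---|---|
| Drug | Band position | Amorphous material | Another crystal |
| Phage | Density and shape | One phage | A second phage |
| Anchor | Added 372.164 Da | Tripeptide starting at L-Ala | Tetrapeptide missing L-Ala |

Twelve mass matches could thus seem to confirm an amidase cut while placing the break one residue too near the sugar.

Choose tandem acquisition. Stems from this preparation can start at D-Glu, and their single alanine is most likely C-terminal. Search with and without L-Ala, then seek several concordant fragments. Loss of 129.043 Da, leaving y ions shifted by 243.122 Da, puts Glu first, and loss of 89.048 Da puts alanine last. Report the break that these ions support, leaving open whether CD27L or a cellular enzyme made it.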